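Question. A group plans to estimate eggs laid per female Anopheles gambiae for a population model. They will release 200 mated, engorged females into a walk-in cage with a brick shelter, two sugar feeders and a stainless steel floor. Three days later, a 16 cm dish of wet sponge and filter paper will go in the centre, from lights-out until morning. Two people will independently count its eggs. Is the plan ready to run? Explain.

Model answer. The plan treats what arrives in a collector as everything that was produced. That holds only if animals reliably pick the collector out from its surroundings. Where a far larger surface resembles it, some output can go there instead, and careful counting will not reveal the omission.

Here the dish offers about 0.02 m², against several square metres of steel. In large unlit cages, these females often lay on reflective floors, probably because the metal resembles water and the dish is hard to locate. Both counters could therefore agree on a figure that is too low, and the model would understate reproduction. The size of the loss is unknown, so no standard correction exists.

The plan needs changing before it runs. The dish should go beside the shelter before dusk, with a dim, cool lamp directed at it all night, powered independently of the room timer. Because the lamp is supported only by practical experience and may not bring in every egg, the group should also clean and mark floor patches beforehand, count their eggs in the morning and scale up to the whole floor. In pilot collections, they should choose the dimmest setting that puts a high share of the eggs in the dish. The model should then use dish plus floor eggs, divided by the number of females.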